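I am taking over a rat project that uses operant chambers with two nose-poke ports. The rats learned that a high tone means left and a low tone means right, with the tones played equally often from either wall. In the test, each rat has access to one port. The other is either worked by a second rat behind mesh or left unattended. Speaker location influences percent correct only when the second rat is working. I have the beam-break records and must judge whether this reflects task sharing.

What does a rat with one port think it should do? We intend it to stay out during the other tone, but it has only ever earned pellets by poking. If it pokes at every tone, it gets exactly half right from either speaker, and location cannot affect its score.

The beam breaks will tell me. I will split poking rates by assigned and unassigned tone for each rat in both arrangements. Near-universal poking with the other port unattended would disqualify that comparison, however significant it looks.

The repair is to make staying out a learned response. I would play tones overhead, initially block wrong pokes, then permit mistakes while rewarding both kinds of correct trial. The hold would grow from about a second to the whole trial, advancing after 80% correct in two successive blocks of 40. I would then retest everything, running lone sessions with and without pellets for withholding in counterbalanced order, and watch that poking stays selective.

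If location then matters for a lone rat, the effect does not need task sharing. Even primate findings are mixed, so I need to see this directly in rats.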